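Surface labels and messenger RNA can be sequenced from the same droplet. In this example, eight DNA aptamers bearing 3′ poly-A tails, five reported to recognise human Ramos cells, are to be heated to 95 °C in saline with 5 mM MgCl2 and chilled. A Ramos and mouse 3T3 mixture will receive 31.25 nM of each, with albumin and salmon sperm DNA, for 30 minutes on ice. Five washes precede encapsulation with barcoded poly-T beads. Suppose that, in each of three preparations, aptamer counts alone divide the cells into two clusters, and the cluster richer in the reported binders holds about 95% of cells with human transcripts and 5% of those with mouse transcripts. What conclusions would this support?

An aptamer becomes a count only if it folds, binds a cell, survives five washes, enters a droplet and is copied with that droplet's barcode. The first possible loss is at folding, since the poly-A tail could pair with T-rich stretches or obstruct the binding surface. To overturn the result, this would have to disable essentially all five reported binders. The counts would then reflect background sticking, with little reason for those particular sequences to be enriched on human cells in three preparations. The tail may weaken individual aptamers, but the observed separation argues strongly against general failure.

During staining and washing, unbound aptamer mostly leaves in the supernatant, although some may stick nonspecifically or enter damaged cells. Albumin, competitor DNA and the cold limit sticking and uptake. To explain the clusters, nonspecific retention would have to involve nearly all Ramos cells while sparing nearly all 3T3 cells, and general stickiness should raise the other three aptamers too. Preferential enrichment of the reported five would make that explanation poor.

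After washing, some aptamer will dissociate and enter other droplets, and some droplets will contain two cells. These routes blur the separation and could contribute to the roughly 5% misassignment, but would not create agreement with species. Within each droplet, aptamers and messenger RNA share the bead, and incomplete capture lowers their counts. Cell identity nevertheless comes from transcript sequence, which is independent of the aptamer clustering.

The results would support the conclusion that the tailed panel retains useful binding, can be read alongside messenger RNA from the same cells, and distinguishes Ramos from 3T3 with about 95% agreement for each. They would not establish that all five binders work, that their affinities are unchanged, or that counts measure absolute receptor numbers. Discrimination between Ramos and other human cells would also remain untested.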